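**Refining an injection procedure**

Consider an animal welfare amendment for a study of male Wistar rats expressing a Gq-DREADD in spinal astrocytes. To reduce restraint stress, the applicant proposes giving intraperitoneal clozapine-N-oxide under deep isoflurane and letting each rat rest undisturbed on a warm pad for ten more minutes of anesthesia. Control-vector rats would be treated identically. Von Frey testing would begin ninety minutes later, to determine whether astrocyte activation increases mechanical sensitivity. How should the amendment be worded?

A study amended this way would wrongly suggest that the astrocytes have no effect on sensitivity. Awake dosing produces mechanical hypersensitivity, but dosing untouched rats under brief, deep isoflurane leaves thresholds unchanged even after full recovery, presumably through the loss of touch and movement during activation. Identical treatment of controls cannot recover the effect, so the animals would be wasted. The amendment should reduce stress through habituation and gentle handling, and specify that both groups receive 3 mg/kg clozapine-N-oxide intraperitoneally while awake, then move freely in their cages.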